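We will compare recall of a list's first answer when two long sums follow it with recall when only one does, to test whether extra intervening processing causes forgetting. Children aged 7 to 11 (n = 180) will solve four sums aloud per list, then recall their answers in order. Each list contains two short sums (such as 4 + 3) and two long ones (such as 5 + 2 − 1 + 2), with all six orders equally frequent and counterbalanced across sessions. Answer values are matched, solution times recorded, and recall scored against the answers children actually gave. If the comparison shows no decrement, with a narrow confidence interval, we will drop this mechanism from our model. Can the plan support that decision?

The design deals with several ordinary difficulties. Scoring against the children's own answers separates arithmetic errors from forgetting, matching values removes differences in what must be remembered, and solution times will show whether long sums really take longer. The first answer is also always recalled first, which holds output interference constant. With 180 children compared within subjects, a narrow interval is plausible.

If intervening processing causes no forgetting, the two conditions should give equal recall, provided the first answer starts out equally memorable. That proviso depends on which lists enter each condition. Two long sums follow the first answer in short-short-long-long, short-long-short-long and short-long-long-short. Only one follows it in the other three orders, all of which begin with a long sum. The comparison is therefore also, without exception, a comparison between the answer to a short sum and the answer to a long one.

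Could real forgetting then produce equal recall? A child solving 5 + 2 − 1 + 2 passes through 7 and 6 before reaching 8, and those subtotals and the extra operands may compete with the answer. The answer to 4 + 3 has fewer competitors, but faces more processing afterwards. If each disadvantage cost five percentage points, the observed difference would be zero even though the mechanism was operating. A long sum might instead strengthen its answer through greater effort, but nothing in the plan establishes the direction or size of this effect.

Counterbalancing cannot separate two factors that always change together, and a narrow interval would only estimate their net effect precisely. Adjusting for solution time would not isolate competition from subtotals, while turning to later positions would introduce differences in the preceding sums.

As it stands, the plan cannot justify dropping the mechanism. I recommend relaxing the rule of two short and two long sums, so that short and long first sums are each followed by either one or two long sums, and basing the decision on comparisons between lists that begin with the same type of sum.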